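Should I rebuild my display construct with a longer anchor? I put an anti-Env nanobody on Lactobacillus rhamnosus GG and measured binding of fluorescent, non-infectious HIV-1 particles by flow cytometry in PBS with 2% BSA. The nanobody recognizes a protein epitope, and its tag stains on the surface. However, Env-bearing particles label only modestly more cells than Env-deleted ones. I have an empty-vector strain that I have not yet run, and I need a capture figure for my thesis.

Hold off on cloning, because your negative control may be the trouble. Particles without Env retain glycoproteins from the cells that made them, and these probably attach to lectins on lactobacilli despite the BSA. Such particles can be stickier than Env-bearing ones, which exaggerates background.

Dissolve methyl-α-D-mannopyranoside in your buffer at 9.7 mg/mL (50 mM). Equalize the stocks by p24, thaw the empty-vector strain, and test both stocks on both strains in the old and new buffers. Use 3 × 10⁷ washed cells per tube and titrate 2.5–20 µL of particles at constant volume. After 4–5 hours at 4°C, wash, fix and acquire.

If this is the cause, the sugar should lower Env-deleted labeling about four- to sixfold and leave Env-bearing labeling of your display strain nearly intact. The approach has had little testing across strains, so check that pattern and vary the sugar concentration if needed.

For your thesis, list all four percentages in sugar, and subtract the empty-vector value from the display value for Env-bearing particles. Judge the anchor on that figure.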